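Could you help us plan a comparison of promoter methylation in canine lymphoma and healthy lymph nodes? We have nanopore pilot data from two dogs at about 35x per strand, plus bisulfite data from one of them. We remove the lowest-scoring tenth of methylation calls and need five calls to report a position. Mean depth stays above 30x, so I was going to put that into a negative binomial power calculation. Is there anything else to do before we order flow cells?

First, count the positions your filter removes in each genomic context. Fix one confidence threshold for the whole genome, treat strands as you will in the final analysis, and tabulate total calls N and passing calls V per site. Then calculate:

Filter dropout = count(N ≥ 5 and V < 5) / all sites in the context.

Do this for CpG islands, GC-content bins, and CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6. List sites with N < 5 separately.

Your model assumes calls fail at random, so it will predict almost no added loss. In practice, failures pile up at particular positions, probably because the caller struggles there on nearly every read. Until you have your counts, allow for roughly 10% of island sites disappearing on top of coverage gaps. More flow cells may recover few of them.

Then continue as follows.

1. Base power on the observed distribution of V in your target promoters. Random thinning is adequate only if per-site failure counts look binomial.
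2. Flag surviving sites where (N − V)/N exceeds the genome-wide discard fraction, here 0.10. Many will cross that line by chance, but the group can be less reliable, so run the tumor comparison with and without them.
3. If the losses matter, try a looser threshold or another caller. Good performance from another caller would not show that switching off your present filter is safe.
4. Check lost, flagged and unflagged sites separately against your bisulfite data. Looking only at positions both methods report hides the dropout. Losses seem to favor unmethylated sites, which could inflate your promoter averages.

The 10% allowance has narrow support and may differ in dogs, so let your pilot replace it. Measure again if you change the model or chemistry, or decide to pool strands.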